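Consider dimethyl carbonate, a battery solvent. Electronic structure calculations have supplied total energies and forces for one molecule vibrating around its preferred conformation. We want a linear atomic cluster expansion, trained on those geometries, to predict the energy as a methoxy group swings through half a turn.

Every total energy equals the free atoms' energies plus a binding energy. The model likewise writes E = Σ_i ε(Z_i) + V, where ε depends only on element and V vanishes upon separation. Matching that limit requires ε(Z) = E0(Z), the identically computed ground-state atomic energy. Hence fit V to E − Σ_i E0(Z_i) and the forces, with no intercept. Mean-centering instead implies zero binding, so unsampled barriers can collapse despite marginally better test errors. The algebra guarantees only the separated limit, so confirm the rotation with a reference scan.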